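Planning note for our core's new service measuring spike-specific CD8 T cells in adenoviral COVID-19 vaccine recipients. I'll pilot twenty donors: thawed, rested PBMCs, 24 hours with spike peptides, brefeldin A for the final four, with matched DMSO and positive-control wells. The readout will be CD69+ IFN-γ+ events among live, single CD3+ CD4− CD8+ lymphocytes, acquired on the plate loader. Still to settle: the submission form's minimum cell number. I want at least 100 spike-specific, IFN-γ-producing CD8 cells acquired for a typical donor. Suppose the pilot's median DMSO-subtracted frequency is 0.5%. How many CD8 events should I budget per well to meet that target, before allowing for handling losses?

At 0.5%, 100 responding cells requires 20,000 CD8 events. That meets my target only if the DMSO-subtracted events really are spike-specific, so I need to consider what the subtraction removes.

Spontaneous IFN-γ production and nonspecific staining should be similar in both wells and largely cancel. Stimulation can lower CD3 and CD8 enough to push responders out of the gate, but the pilot frequency already reflects that loss if I keep the same gates. Counting noise is about 10% at 100 events, which is tolerable for a typical-donor target. Plate-loader dead volume belongs with handling losses.

The twenty hours before brefeldin A are harder to dismiss. During that time, spike-responsive cells, including CD4 cells, secrete IL-2 and other cytokines and activate neighboring monocytes. That environment can induce CD69 and IFN-γ in MAIT and γδ T cells that never recognized spike. Many MAIT cells and some γδ cells are CD3+ CD4− CD8+, so they fall inside my gate. The DMSO well lacks the initiating response and cannot subtract them, and the positive control only shows that cells can respond. Requiring CD69 does not help, because cytokines induce it too.

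Could this be large enough to matter? MAIT cells commonly make up several percent of blood CD8 cells. If they were 5% and one in twenty responded, they would supply 0.25%, half my signal, and 20,000 events would contain only 50 specific cells. That response rate is a guess, but nothing in the planned panel could exclude it.

I'll therefore add Vα7.2, CD161 and γδ TCR to the pilot and recalculate the net frequency with MAIT and γδ cells excluded from the responders, keeping total CD8 events as the denominator. The budget will be 100 divided by that frequency. Since 20,000 carries a real risk of falling short, I'll provisionally plan on 40,000 CD8 events per well and fix the form's minimum once the corrected pilot is in.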